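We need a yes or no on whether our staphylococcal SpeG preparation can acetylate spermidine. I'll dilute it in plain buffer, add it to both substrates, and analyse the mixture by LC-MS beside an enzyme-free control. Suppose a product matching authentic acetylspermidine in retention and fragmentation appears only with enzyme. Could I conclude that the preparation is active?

Chemical acetylation is the obvious objection, and your control would exclude it. Your order of addition also resembles one that causes trouble in kinetics, where an enzyme regulated by its substrate can behave differently according to prior exposure. SpeG started without polyamine can seem vastly less efficient, probably for lack of allosteric priming. For rate constants, one dilutes and pre-incubates it with polyamine and starts with acetyl-CoA.

To mislead you, however, that effect needs a conclusion resting on speed or on absent product. Yours rests on product being present. Sluggish enzyme might make the peak smaller, but cannot create a false one. So yes, you could call the preparation active. Add the enzyme last as planned, and report that it acetylates spermidine.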